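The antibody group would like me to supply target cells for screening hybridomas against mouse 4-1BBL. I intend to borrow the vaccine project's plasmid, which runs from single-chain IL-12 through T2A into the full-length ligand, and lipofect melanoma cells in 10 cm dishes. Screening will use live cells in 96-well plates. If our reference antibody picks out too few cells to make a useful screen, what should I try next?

Sorting or retuning the transfection would assume that every expressing cell displays the antigen. But this antigen is a type II membrane protein made second, after a secreted protein on the same message. An upstream neighbour can all but keep such a protein off the surface. Why is an open question, and interference between the two sets of membrane-targeting instructions is just one candidate.

For 4-1BBL behind IL-12, the loss is nearly complete even while the cells secrete well. Better delivery would mostly give me more cells without antigen, and good hybridomas would be scored as negative.

So the thing to change is the ligand's position. The screen doesn't need IL-12, and a plasmid carrying 4-1BBL alone is the simplest answer. If we want to go on sharing one vector with the vaccine project, the ligand has to lead, even though it then carries about twenty extra residues outside the cell. I'd keep its signal anchor, add no signal peptide, delete its stop, and follow it with T2A and IL-12 bearing the p40 signal peptide. At about 48 hours I'd check the medium by ELISA and stain intact cells with the reference antibody, against a separate-plasmid control at equal total DNA mass, before handing any cells over.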